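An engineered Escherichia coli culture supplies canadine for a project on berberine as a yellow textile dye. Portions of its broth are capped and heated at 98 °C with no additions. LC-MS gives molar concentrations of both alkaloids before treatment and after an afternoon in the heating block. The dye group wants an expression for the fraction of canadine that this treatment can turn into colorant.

These readings come from the two ends of a four-electron oxidation. Canadine, S, leaves the measurement at the first step, whereas berberine, P, enters only at the last.

Let I be the net accumulation of intermediates and D the material destroyed. With starting concentrations S0 and P0, conservation gives

S0 − S = (P − P0) + I + D.

Consumption, 1 − S/S0, therefore equals net yield, (P − P0)/S0, only when I + D is zero. One afternoon's reading cannot separate I from D.

Over any later interval, ΔP = −ΔS − ΔI − ΔD. Berberine can thus keep rising with almost no canadine left, and a gain exceeding canadine's fall implies that intermediates are draining.

The endpoint must consequently be ΔP ≈ 0, within replicate error, over many hours. Heat matched aliquots for 4, 12, 24, 36 and 48 hours, extending if needed, and evaluate (P − P0)/S0 at that plateau.

In yeast broth, waiting 36 hours can roughly quadruple four-hour product, with net yields between about one-third and four-fifths. The intermediates are inferred, and bacterial broth needs its own curve.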